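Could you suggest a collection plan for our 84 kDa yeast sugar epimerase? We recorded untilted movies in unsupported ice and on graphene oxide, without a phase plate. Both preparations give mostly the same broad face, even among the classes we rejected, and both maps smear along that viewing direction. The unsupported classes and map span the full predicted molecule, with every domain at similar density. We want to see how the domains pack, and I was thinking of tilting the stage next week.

Go ahead with tilting, starting with a short trial.

There is one circumstance in which I would send you back to the existing movies first. When a small protein looks truncated in unsupported ice but whole on graphene oxide, abundant partial molecules can mask a few intact ones in other orientations. Removing the partial classes and sorting the rest more finely in 2D can then uncover useful views. Your epimerase is already complete in unsupported ice, so there is no partial majority to remove. Both preparations also present the same face, which means merging them would leave the angular gap open.

Here is how I would proceed.

1. Save the orientation distribution and directional resolution of your current unsupported map as a baseline.
2. Load unsupported grids and find the thinnest ice that still contains particles. Tilting lengthens the electron path through the specimen, and an 84 kDa protein has little signal to spare. Graphene oxide has given you no extra views to justify using it.
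3. Record a trial set at 30–35°, again without a phase plate.
4. Correct the motion and estimate defocus locally, since it varies across a tilted image. Sensible contrast transfer function fits alone do not guarantee a reconstruction.
5. Run 2D classification and look for new views with clear secondary structure.
6. Refine a map and compare it with the baseline. Look for wider angular coverage, more even directional resolution and less smearing between domains. Check the visible helices against the secondary-structure prediction.
7. Commit the remaining time only if you see both new views and a better map.

Tilting can make a poor map nearly isotropic even below 100 kDa, but it can also improve coverage while leaving resolution modest. Outcomes differ between laboratories, so let your own trial decide.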